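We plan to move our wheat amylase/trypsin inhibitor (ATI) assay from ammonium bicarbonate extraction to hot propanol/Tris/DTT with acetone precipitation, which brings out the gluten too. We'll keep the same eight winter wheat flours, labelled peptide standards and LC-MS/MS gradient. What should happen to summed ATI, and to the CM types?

Extra gluten raises the familiar fear of ion suppression, which your labelled standards should handle.

Think instead about what each separation throws away. A minor component follows its own properties, and may miss the fraction that looks most promising. In infected leaves, discarding a medium-speed pellet to pursue small vesicles can lose most of the recoverable microbial cargo, probably because it sits in larger compartments.

Your promising fraction is the protein-rich acetone pellet, but salt-soluble ATIs may not all reach it. Unchanged flours would then seem to contain less.

So be prepared for lower totals, especially of 0.19, 0.53 and WASI, and no gain in CM2, CM16 or CM17. That pattern is empirical, the responsible step is unresolved, and other labs report mixed outcomes. Before switching, compare both workflows in replicate, ATI by ATI. Unless yours behave differently, keep extracting 50 mg twice with 0.5 mL of 50 mM bicarbonate, pH 7.8, for 30 minutes at room temperature.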